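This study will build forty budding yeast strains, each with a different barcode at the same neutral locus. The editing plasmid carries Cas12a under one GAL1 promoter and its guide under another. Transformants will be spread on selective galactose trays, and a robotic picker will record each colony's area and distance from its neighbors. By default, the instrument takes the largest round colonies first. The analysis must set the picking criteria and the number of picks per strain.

**Selection.** We will override the default and target small, isolated colonies after four to five days at 30°C. Recombination between duplicate GAL1 promoters tends to yield large, poorly edited colonies, probably by deleting editing functions while leaving the marker. Intact plasmids slow growth regardless of the barcode's neutrality, so ranking by greatest area would concentrate failures. Crowded colonies will be excluded, and areas will be stored before transfer.

**Calibration.** Support for this rule is limited to a few related vectors and does not extend to plasmids with one GAL1 promoter. We will therefore first genotype twelve small and six large colonies and report the classes separately.

**Sample size.** The edited proportion of small colonies, p, will set the picks per strain at ln(0.05)/ln(1 − p), rounded up. This gives each strain a 95% chance of at least one positive, assuming similar efficiency across barcodes.

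**Acceptance.** Each strain must give a clean PCR product with primers outside the homology arms, a correct sequence, and parental growth after plasmid loss.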